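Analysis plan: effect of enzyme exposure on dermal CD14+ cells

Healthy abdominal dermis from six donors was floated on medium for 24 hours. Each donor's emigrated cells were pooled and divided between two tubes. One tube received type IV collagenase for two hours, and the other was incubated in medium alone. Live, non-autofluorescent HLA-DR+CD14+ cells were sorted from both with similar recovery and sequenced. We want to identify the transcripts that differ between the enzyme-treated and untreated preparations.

We first considered whether the two arms contain different cell types. That problem arises when cells digested out of tissue are compared with cells that crawled out. A digest of healthy dermis releases both CD14+CD1c− macrophages and CD14+CD1c+ dendritic cells, whereas essentially only the latter emigrate. Such a design needs CD14+CD1c+ cells sorted on both sides, or subset differences will be read as maturation.

Here, the enzyme was added to half of an already emigrated suspension. Both tubes passed through the same selection, so the existing CD14+ sort is appropriate and the analysis will be conventional.

1. We will remove weakly expressed genes and normalize for library size.
2. We will fit a negative binomial model with the design `~ donor + treatment`.
3. We will report fold changes with confidence intervals, controlling the false discovery rate at 5%.

Laboratories do not all agree on which subsets emigrate, so we will stain spare cells for CD1c before naming the population in our report. That check affects the label, and the paired comparison stands either way.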